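Dear Tomas,

Someone glancing at a confocal image of a froghopper's jumping spring might call all the blue material resilin, its elastic protein. That would probably be too much resilin, since ordinary cuticle shines blue as well. A separate stain is needed to apportion the picture.

Someone glancing at a flat optical density curve might say that bacteria had failed to grow in wood hydrolysate. But the cells can clear some of the medium's colour, probably by breaking components down, and so mask their own increase. In both, the surroundings supply part of the number. Keep that in mind for your experiment.

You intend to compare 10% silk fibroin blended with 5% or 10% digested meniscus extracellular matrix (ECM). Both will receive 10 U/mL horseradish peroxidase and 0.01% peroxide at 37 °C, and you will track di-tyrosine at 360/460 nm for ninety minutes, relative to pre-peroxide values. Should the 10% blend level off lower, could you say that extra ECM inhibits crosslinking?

You are varying an ingredient that is itself visible to the detector. When such an ingredient fades, the product appears to fall short. ECM overlaps your signal as cuticle overlaps resilin, and like the hydrolysate it changes during the run. Enzyme and peroxide together reduce its fluorescence for roughly ten minutes, increasingly with peroxide dose. Silk's bright rise could hide that loss, leaving a lower plateau that resembles inhibition. Your baseline misses it, as would a control lacking peroxide.

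Please add silk-only wells and ECM-only wells at both concentrations, with both reagents, and read at least every five minutes. Measure each ECM curve upward from its lowest point, and set each blend against that curve plus silk's, remembering that mixtures need not be additive. Finally, add each ECM drop to the corresponding blend's plateau. This is only a rough check, since the loss within blends is unknown, but if it changes your conclusion, call the difference unresolved.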